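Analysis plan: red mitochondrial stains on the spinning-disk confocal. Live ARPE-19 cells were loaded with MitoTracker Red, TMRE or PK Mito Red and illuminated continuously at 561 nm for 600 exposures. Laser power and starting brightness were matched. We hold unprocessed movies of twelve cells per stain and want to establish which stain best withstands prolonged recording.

The primary outcome will be signal retained inside mitochondria. Light-damaged mitochondria can release dye that keeps fluorescing in the endoplasmic reticulum (ER), so whole-cell brightness could put a leaky stain first, even after background subtraction.

We will recalculate an Otsu mask for each frame of a lightly smoothed copy. Unfiltered images will supply mean intensities for the mask (M), whole cell (C), cytoplasm outside a slightly dilated mask (O) and cell-free background (B). Retention, [M(n) − B(n)]/[M(1) − B(1)], will be plotted beside its equivalent for C. Stains will be ranked on frames to 20% mitochondrial loss and final retention. Curves will end where masks admit ER or miss dim mitochondria.

Two outcomes will be scored separately: off-target signal, (O − B)/(M − B), and swelling, as frames until mitochondrial full width at half maximum reaches 125% of baseline. Confocal resolution may hide slight swelling. Early brightening or rising off-target signal will prompt an ER-marker check.

Because the mask and ratio are not validated standards, we will repeat the ranking with modestly shifted thresholds.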